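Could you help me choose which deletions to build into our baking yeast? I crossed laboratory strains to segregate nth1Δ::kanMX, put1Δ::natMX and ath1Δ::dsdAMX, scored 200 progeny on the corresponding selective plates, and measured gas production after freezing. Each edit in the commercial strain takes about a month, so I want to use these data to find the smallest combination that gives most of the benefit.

Confirm ATH1 before ranking anything. D-serine scoring can fail much more often than antibiotic scoring, despite good controls and ratios. Randomly miscalling a tenth of strains would hide about a fifth of that deletion's effect, so you might wrongly drop it. Error rates are poorly documented, and comparing plates with PCR will reveal yours.

Test all 200 assayed stocks with flanking, cassette and native-gene primers that give allele-specific band sizes, alongside both parents and water. Retest conflicts from single colonies, leave unresolved genotypes missing, and then rank combinations using the corrected calls.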